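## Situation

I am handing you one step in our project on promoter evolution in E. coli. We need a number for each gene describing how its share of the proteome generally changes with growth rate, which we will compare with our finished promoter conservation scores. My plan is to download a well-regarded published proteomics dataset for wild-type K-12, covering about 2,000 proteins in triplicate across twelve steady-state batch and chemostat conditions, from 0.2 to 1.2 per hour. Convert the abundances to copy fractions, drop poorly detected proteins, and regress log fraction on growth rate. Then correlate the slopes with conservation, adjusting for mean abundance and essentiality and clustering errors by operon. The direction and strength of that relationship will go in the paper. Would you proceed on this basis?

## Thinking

Let's ask what separates a fast culture from a slow one here, apart from speed. Fractions must sum to one, so rising ribosome content pushes other proteins down. But share is what you want, and a common denominator shifts every log slope equally, leaving the correlation alone. Protein-specific detection efficiency mostly goes into the intercept. Dropping faint proteins narrows the population you describe without invalidating the comparison within it.

Then there is how the cells were made to grow slowly. You haven't listed the media, but from general knowledge, such series usually vary the carbon source in batch and restrict glucose in chemostats. Twelve conditions could therefore be largely one intervention, with slower growth bringing more cAMP and induction of scavenging pathways.

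Would another intervention give the same slopes? For many genes it would not. Catabolic proteins rise when carbon restriction slows growth, but tend to fall when nitrogen restriction does. Ribosomal proteins fall on poor nutrients, yet rise when translation is inhibited. Even the sign can depend on the cause of slowing, and tight triplicates would not reveal that.

This might merely add noise if it were unrelated to conservation. However, genes for alternative carbon sources tend to serve particular niches, and their promoters plausibly evolve differently from those of core machinery. You could obtain a convincing correlation that really describes carbon regulation. Abundance and essentiality do not identify those genes, and clustering by operon changes the error bars without removing the bias.

So I would not proceed on this dataset alone. Keep the pipeline, but add data in which growth is slowed by nitrogen or other anabolic limitation and by translation inhibition, over overlapping rates. Fit slopes within each series, use their equally weighted average as the general response, and report the conservation relationship for each limitation alongside it.

I am confident that many slopes will change, though much less sure that your correlation will. If it holds across limitations, call it a growth-rate relationship. Otherwise, the paper should name the limitation it belongs to.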